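A hasty reader would take strong ultraviolet absorbance from boiled bacterial spores to mean plenty of dipicolinic acid. Mutants with almost none can read high too, because unidentified material absorbs at that wavelength. What I take from this is that a scarce target can leave a reading dominated by something else.

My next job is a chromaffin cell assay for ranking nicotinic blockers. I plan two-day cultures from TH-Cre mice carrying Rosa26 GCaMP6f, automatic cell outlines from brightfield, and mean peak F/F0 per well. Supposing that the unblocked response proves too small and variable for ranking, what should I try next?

My outlines will admit cells however little indicator they contain. Their resting fluorescence corresponds to the spore absorbance, and autofluorescence probably supplies the impostor. Because I divide by this reading, the excess would lower my result, and I might raise the agonist dose for cells that already respond fully.

TH-Cre labelling is patchy even with Rosa26, and barely fluorescent cells give ratios about sevenfold smaller. So I'll first plot peak ratio against background-subtracted baseline at fixed settings. If the poor performers are dim but still peak in about a second, I'll suspect weak expression, stain for GFP and tyrosine hydroxylase, and analyse them separately. For fresh cultures I'll try Sox10-Cre, which labels more uniformly, checking several animals before committing to it.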